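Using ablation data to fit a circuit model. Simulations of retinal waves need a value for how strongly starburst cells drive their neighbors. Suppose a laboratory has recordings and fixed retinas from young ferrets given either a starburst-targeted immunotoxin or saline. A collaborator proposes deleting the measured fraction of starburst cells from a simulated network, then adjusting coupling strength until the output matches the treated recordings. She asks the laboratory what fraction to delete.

Survey all retinal layers before supplying that number, and above all count horizontal cells. The fit assumes that only starburst cells were removed, so the effects of any other damage would be absorbed into the coupling estimate. Selective antibody staining cannot justify this assumption, because killing depends on what living, developing cells take up and tolerate. A treatment that eliminates most starburst cells can also eliminate most horizontal cells, even with the majority of ganglion cells present and photoreceptors apparently normal.

1. Prepare vertical sections from the recording age, at the same eccentricity in both groups. These expose every layer and stretch scarce tissue across several stains.

2. Use ChAT for starburst cells, and give the second stain to calretinin or calbindin. In ferret, calretinin shows A- and B-type horizontal cells plus some ganglion cells, whereas calbindin shows A-type horizontal cells plus some amacrine cells. Use Brn3a third, for ganglion cells. For another species, first map these labels in controls.

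3. Tally classes individually by location and morphology, since totals conceal sparse populations. Look for horizontal cells along the outer border of the inner nuclear layer. Measure retinal thickness with DAPI.

4. Express densities as cells per millimeter, treat each animal as one replicate, and compute loss = 1 − (treated density / control density). Set every value against the starburst loss. With few animals, losing a fifth or more of a class can escape statistical significance.

5. Test unexpected losses with a second marker, as surviving cells may merely express less of the first.

If another class is substantially reduced, or horizontal cells go uncounted, tell the modeler that these recordings cannot isolate starburst coupling. That requires a separate, more selective manipulation, although the data still describe a disrupted circuit.

The evidence for horizontal cell loss is narrow, and its mechanism and effect on activity are unknown. Repeat the survey whenever the conjugate, age or species changes.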